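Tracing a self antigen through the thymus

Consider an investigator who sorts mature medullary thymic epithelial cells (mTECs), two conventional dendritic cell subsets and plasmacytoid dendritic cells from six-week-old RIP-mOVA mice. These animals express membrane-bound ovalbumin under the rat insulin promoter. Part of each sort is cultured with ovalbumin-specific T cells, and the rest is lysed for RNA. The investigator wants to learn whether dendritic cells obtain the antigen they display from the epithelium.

The usual approach is to assume that the promoter confines Ova to mTECs, cite chimeras that trace tolerance to stroma, and run ordinary qPCR as a formality. However, neither promoters nor chimeras predict which cells contain the RNA. RIP-OVAhi thymus gives signal only in mature mTECs, whereas RIP-mOVA, with the same promoter, gives it in multiple antigen-presenting subsets, including dendritic cells.

Antisense transcription may be responsible. Random primers copy both strands, as does oligo-dT if both are polyadenylated, and the PCR products are identical. An entire population can thus look positive without holding any coding message. Establish restriction for each line and strand as follows.

1. Assay every sorted population beside its nontransgenic counterpart. Presume none negative, including plasmacytoid cells.
2. Calculate 2^(−ΔΔCt) for Ova and an epithelial marker, where ΔCt is target Ct minus reference gene Ct, and ΔΔCt subtracts the mature mTEC value. Ova far above the marker argues against epithelial carryover. DNase, pure sorts and blank no-RT wells do not exclude antisense.
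3. If there are unexpected positives, reverse transcribe reserved RNA in separate tubes. The reverse primer copies sense RNA, and the forward primer copies antisense. A third tube with enzyme but no primer measures self-priming. Use tagged primers if this is substantial.
4. Estimate sense (S) and antisense (A) copies above background from standard curves. Report S and S/(S+A) for each population.
5. Confirm the location of sense RNA by in situ hybridization with cell markers.

Conclude that transfer occurred only if cells without sense transcript stimulate specific T cells without added peptide. The strand assay needs local validation, and real expression by RIP-mOVA dendritic cells remains possible. RIP-OVAhi offers a cleaner test, although its ovalbumin is secreted.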